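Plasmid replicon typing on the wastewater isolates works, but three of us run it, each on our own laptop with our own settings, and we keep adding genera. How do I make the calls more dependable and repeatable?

I'd replace the three setups with one shared script that runs PlasmidFinder in a container, with both the software version and database pinned. Keep it in Git, fix the thresholds inside it, and have it write the versions and settings into every result. A shared Conda environment with locked versions will do if containers are awkward.

Start at 95% identity and 60% coverage, and save weaker hits down to 80% identity for review, since wastewater carries divergent replicons. Use the same assembler and quality limits too, because fragmented assemblies can change the calls.

Build a small control set of closed genomes with known replicons, plus one without plasmids. All three of you should get identical results from it, and rerun it after any change. Update the database on a schedule, perhaps twice a year, then rerun the whole collection so old and new calls stay comparable.

For each new genus, check database coverage and add a known positive before trusting a blank. PlasmidFinder mainly covers Enterobacterales and selected Gram-positive groups, so it misses many Acinetobacter, Pseudomonas and Aeromonas plasmids. MOB-suite is a useful second screen, and long reads can settle the important cases. Report “no replicon detected” separately from “genus poorly covered”, as neither means plasmid free.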